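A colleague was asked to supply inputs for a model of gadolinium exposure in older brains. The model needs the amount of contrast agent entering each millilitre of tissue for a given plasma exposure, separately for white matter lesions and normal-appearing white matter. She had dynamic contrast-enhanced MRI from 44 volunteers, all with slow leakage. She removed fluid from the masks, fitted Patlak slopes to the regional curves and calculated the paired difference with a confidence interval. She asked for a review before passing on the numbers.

The model needs entry per millilitre of tissue, which is what the Patlak slope measures. Her paired comparison is the right analysis.

The slope, PS, approximates permeability multiplied by vessel surface area. That causes trouble when a higher slope is read as evidence of leakier vessel walls, because extra surface also raises it. For that question, one reports contrasts with and without plasma volume (vp) as a covariate. Even then, a vanishing difference cannot exclude leakier walls, since fewer, wider vessels hold more plasma per unit surface.

Here, gadolinium counts equally whether it enters through more wall or through leakier wall. Adjusting for vp could remove part of the very difference the model needs.

She can keep her procedure and document it as follows.

1. Exclude cerebrospinal fluid from the masks, for example voxels with fluid probability above 0.05 or T1 above 4000 ms.
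2. Average the concentration curve within each region for each volunteer.
3. Fit Ct(t) = PS × ∫Cp dt + vp × Cp(t), where Ct and Cp are tissue and plasma concentrations and the integral runs from injection to time t. The second term already accounts for agent still inside vessels.
4. Inspect the residuals. Slow leakage suits this model, which assumes negligible return of agent to the blood.
5. Subtract each volunteer's normal white matter PS from their lesion PS. Report the mean difference with its 95% interval, mean ± 2.02 × SD/√44, using the standard deviation of those differences.
6. Supply both regional means, with units and uncertainty, and list vp alongside them. Labs disagree on whether lesion vp is higher or lower, so she should check her own values before describing a direction.

The numbers can go to the modellers unadjusted, labelled as leakage per tissue volume.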